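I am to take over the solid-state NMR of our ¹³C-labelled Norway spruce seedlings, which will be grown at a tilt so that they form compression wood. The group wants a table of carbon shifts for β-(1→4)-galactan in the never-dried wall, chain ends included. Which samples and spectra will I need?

I'll need opposite wood too. In severe compression wood of young radiata pine, INADEQUATE shows only some galactan signals. Recording identical 30 ms cross-polarisation spin diffusion (CP-PDSD) spectra and subtracting scaled opposite-wood slices at 78.5 and 69.5 ppm reveals all the backbone and terminal shifts, though not amounts.

Spruce may differ, so I'll first compare 1D CP and direct polarisation (DP, 2 s recycle) spectra of both tissues from one stem. Extra sharp DP lines near 78.5 and 74.5 ppm in compression wood would put DP INADEQUATE first. Otherwise, I'll use the subtraction.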